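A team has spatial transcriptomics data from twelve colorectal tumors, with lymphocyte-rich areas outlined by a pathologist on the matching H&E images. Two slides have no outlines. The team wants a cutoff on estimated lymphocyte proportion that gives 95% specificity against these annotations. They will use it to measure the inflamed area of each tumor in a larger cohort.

**Which assumption most affects the cutoff?**

The calculation assumes that unoutlined spots are negative. A pathologist can omit whole dense infiltrates, even on slides left blank. Those spots inflate the 95th percentile of the supposed negatives, raising the cutoff and making the cohort look less inflamed.

**How should the team check that assumption?**

On every slide, they should select unmarked spots whose estimates exceed the upper quartile plus 1.5 interquartile ranges. They should add equally many random other spots and some outlined ones. A second pathologist, blind to group and estimate, grades shuffled, spot-sized crops from 1 (low infiltration) to 3 (high). A one-sided rank-sum test asks whether candidates exceed random spots. Higher grades resembling those of outlined spots indicate omissions, while grades resembling random spots suggest false positives.

**When can the cutoff be carried forward?**

Having decided beforehand which grade counts as positive, the team should derive it with original labels, with reviewed spots corrected, and with disputed spots excluded. If the cohort's conclusions differ, they remain unresolved, and an independent marker stain is the best next check.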